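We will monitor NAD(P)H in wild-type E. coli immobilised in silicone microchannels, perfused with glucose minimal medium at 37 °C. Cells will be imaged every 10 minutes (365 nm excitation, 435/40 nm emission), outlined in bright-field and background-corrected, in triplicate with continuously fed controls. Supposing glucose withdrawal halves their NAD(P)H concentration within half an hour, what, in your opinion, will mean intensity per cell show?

The main thing to check is how much of your collected light comes from NAD(P)H. Flavins absorb at 365 nm and are present at broadly comparable concentrations, roughly tenths of a millimolar. However, they emit around 525 nm and give very little in your 415–455 nm window, which catches much of the NAD(P)H emission. Tryptophan is barely excited at 365 nm. To hide a halving, other fluorophores would have to supply most of the signal, which is unlikely with these filters. Even if a constant blue background within the cell supplied a quarter, you would still see a fall of about 38%.

Protein binding also affects the scale, because bound NAD(P)H is often several times brighter than free. If the free pool drains preferentially, intensity will fall less than total concentration does. That could noticeably soften the response, but is unlikely to abolish it when half the total pool is lost.

As for competing rates, the reduced pool turns over in seconds, against ten minutes between exposures, so modest bleaching should not accumulate much. Your fed controls will reveal any imaging drift. Perfused microchannels typically exchange in seconds to minutes, and changes in cell thickness over half an hour should be roughly a few percent, both small beside the time course and size of the change you are supposing.

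I expect background-corrected mean intensity per cell to fall clearly over the first three frames after withdrawal, while the fed controls stay approximately level. By 30 minutes it should be heading towards half its starting value, most likely somewhat above that, at roughly 55–70% of baseline. You can read this as a real decline in the combined NADH and NADPH pool, although the percentage drop in light will not be an exact measure of the drop in concentration.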